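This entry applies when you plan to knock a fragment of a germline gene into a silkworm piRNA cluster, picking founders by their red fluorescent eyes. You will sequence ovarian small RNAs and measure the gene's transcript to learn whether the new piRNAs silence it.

1. Put loxP sites around the marker. In Drosophila cluster 38C1, 3xP3-DsRed conceals a Responder insert's weakening of SD-Mad drive despite small RNA overexpression, so read counts cannot validate a negative.
2. Start by removing the marker with Cre, although masking in silkworms is unproven.
3. Check by PCR, since the marker must be gone and the fragment retained.
4. Sequence replicate ovary samples from any supporting mutant, because it corroborates only if the native piRNAs rise there.
5. Measure silencing beside the marked line to detect masking, and interpret the excised line.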